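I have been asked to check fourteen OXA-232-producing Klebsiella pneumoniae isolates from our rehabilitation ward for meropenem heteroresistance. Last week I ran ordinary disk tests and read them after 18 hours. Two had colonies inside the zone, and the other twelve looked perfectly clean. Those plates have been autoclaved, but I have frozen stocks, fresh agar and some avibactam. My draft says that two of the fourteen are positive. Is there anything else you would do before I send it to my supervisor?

Change the twelve clean results to undetermined and repeat the test with a second reading at 40 hours. In OXA-48-like producers such as yours, surviving cells may not form visible colonies overnight, so your draft could be undercounting.

1. Spread each isolate and a susceptible control on Mueller–Hinton agar. Apply a 10 µg meropenem disk and a second disk with 10 µg meropenem plus 5 µg avibactam.
2. After 18–20 hours at 37 °C, photograph the plates, count inner colonies and measure diameters. Base susceptibility categories on this measurement alone.
3. Put every plate back, including the control. At 40 hours from the start, search each zone with its photograph beside you, because a few new colonies are easy to miss.
4. Make sure the control zone is still empty. If so, drug decay alone is an unlikely explanation for late colonies. Otherwise, redo the run.
5. Look for colonies around the combination disk, whose zone may be scarcely wider. Their absence there, when present around meropenem, points to an avibactam-sensitive enzyme. Disregard this check for any isolate that also makes a metallo-beta-lactamase.
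6. Call an isolate positive if separate K. pneumoniae colonies appear inside the meropenem zone on either day, and note which day. Reserve screen-negative for zones still empty at 40 hours. Report any isolate without a zone as resistant.

In the write-up, state the incubation time and keep the OXA-232 result in its own column. Explain that the screen can miss cells rarer than roughly one in 100,000, and that a negative does not show meropenem would work in a patient.

The 40-hour reading rests on limited evidence, and the enzyme could aid late growth by destroying nearby drug. Confirm positives by population analysis profiling and by comparing colony and parent minimum inhibitory concentrations. Do this straight away, as resistance may fade on drug-free medium.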